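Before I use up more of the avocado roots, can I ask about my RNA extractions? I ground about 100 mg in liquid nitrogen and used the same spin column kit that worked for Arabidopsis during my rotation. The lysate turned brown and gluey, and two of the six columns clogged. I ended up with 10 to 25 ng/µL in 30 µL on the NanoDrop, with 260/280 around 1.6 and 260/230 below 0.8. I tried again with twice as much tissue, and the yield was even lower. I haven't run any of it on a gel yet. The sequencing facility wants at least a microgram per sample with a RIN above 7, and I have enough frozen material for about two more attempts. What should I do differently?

Switch to a CTAB extraction with lithium chloride precipitation. The browning is oxidised phenolics and the glue is polysaccharide, both of which overwhelm a standard column, so doubling the tissue made things worse. Practise on fresh, expendable avocado roots before touching your frozen samples.

Use 2% CTAB, 2% PVP-40, 2 M NaCl, 100 mM Tris at pH 8 and 25 mM EDTA, adding 2% beta-mercaptoethanol just before use in the fume hood. Grind 100 mg to a fine powder in liquid nitrogen and tip it, still frozen, into 1 mL of buffer at 65°C. Vortex immediately and incubate for 10 minutes. Extract twice with an equal volume of 24:1 chloroform:isoamyl alcohol, staying clear of the interface.

Add one third of a volume of 8 M LiCl to the aqueous phase and leave it overnight at 4°C, which precipitates RNA while leaving most polysaccharide behind. Spin at 12,000 g or more for 30 minutes in the cold, wash twice with 75% ethanol and dissolve in 30 µL of RNase-free water. Finish with DNase and a cleanup column. If yield is low, combine parallel preps of the same sample on that column, keeping the tissue-to-buffer ratio unchanged.

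If you prefer a kit, or CTAB gives you trouble, try Sigma's Spectrum Plant Total RNA kit with about 50 mg, as it is designed for difficult tissues. Plain TRIzol tends to carry the same contaminants through.

Your existing preps contain 300 to 750 ng at best, and probably less because contaminants inflate NanoDrop readings. Still, run a couple on a gel or TapeStation now. Two sharp ribosomal bands would show that the frozen roots are sound, while a smear could reflect either extraction or storage. Once the practice prep works, try one real sample before committing the rest. Aim for 260/280 near 2.0 and 260/230 above 1.8, then confirm the amount by Qubit and check the RIN before shipping.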